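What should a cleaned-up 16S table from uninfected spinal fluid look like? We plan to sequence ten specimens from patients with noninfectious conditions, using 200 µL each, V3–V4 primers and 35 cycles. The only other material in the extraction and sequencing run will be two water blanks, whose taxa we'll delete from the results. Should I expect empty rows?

Spillover from a bacteria-rich neighbour is the usual fear, but your run won't contain one. Look instead at the assumption that two controls can supply a complete inventory of the background.

An inventory made from a couple of small draws captures the common items and misses many rare ones, so each further draw brings something new. In PCR, the rare items are contaminant templates at roughly one copy per reaction or less. Your ten specimens are ten fresh draws, with almost no competing bacterial DNA.

Expect leftover taxa, then, differing from patient to patient and looking deceptively like individual microbiomes. Being missing from both blanks doesn't make them real.

Before deleting anything, put the common contaminants to work. Split a blank about five ways ahead of amplification, because splitting afterward hides the variation, and confirm that the replicates share a dominant organism. Next, note the top five contaminants in each blank, and call the highest abundance any of them reaches in a specimen C. In that specimen, keep taxa above C and discard those under roughly 0.2 × C. Anything between is only likely, and must be absent from all blanks. With C at 40%, everything below 8% goes.

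Where there is no consistent C, amplify the specimen in replicate and believe only repeatable taxa that the controls can't account for.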